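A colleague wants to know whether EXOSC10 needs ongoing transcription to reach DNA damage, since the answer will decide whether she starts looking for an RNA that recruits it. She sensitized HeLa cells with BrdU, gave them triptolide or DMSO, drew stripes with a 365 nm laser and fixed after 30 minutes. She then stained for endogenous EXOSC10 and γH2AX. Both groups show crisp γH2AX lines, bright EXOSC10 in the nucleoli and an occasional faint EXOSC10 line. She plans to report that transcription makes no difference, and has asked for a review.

Sensitizing, irradiating and staining is the standard routine, but it tends to underestimate EXOSC10 recruitment. Nucleoli dominate the image and probably leave little protein free to reach the damage. With her control stripes barely visible, she could hardly see triptolide reduce them. She should repeat the experiment after moving EXOSC10 into the nucleoplasm in both groups.

1. Confirm in unirradiated cells that one hour of 40 nM actinomycin D dims the nucleoli and brightens the nucleoplasm. Check background γH2AX too, since the drug intercalates into DNA and stresses nucleoli.
2. Sensitize overnight with 10 µM BrdU.
3. Give both groups 40 nM actinomycin D one hour before irradiation, using 2 µL of 40 µM stock per 2 mL. Stagger the dishes to match exposure, and keep the drug in any replacement medium.
4. For the final 30 minutes, add 10 µM triptolide to one group and DMSO to the other. The proper control is therefore vehicle plus 40 nM actinomycin D.
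5. Irradiate both groups and an extra drug-free dish, fix at 30 minutes, and stain as before.
6. Score the percentage of γH2AX stripes containing EXOSC10, in 20–30 cells per preparation across three experiments.

She must keep the release dose low. At 40 nM, actinomycin D preferentially inhibits RNA polymerase I. At 8 µM for an hour it also inhibits polymerase II, which recruitment appears to need, so that dose would spoil her control. Ethynyl uridine labelling can confirm that control cells still transcribe in the nucleoplasm.

The gain in visibility is known only qualitatively, and her drug-free dish will show how much it helps. Stripe intensity and timing may differ from those in untreated cells, and later repair, RPA or RAD51 assays should omit the pretreatment. The decision about an RNA search should wait until she has clear control stripes to compare against.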